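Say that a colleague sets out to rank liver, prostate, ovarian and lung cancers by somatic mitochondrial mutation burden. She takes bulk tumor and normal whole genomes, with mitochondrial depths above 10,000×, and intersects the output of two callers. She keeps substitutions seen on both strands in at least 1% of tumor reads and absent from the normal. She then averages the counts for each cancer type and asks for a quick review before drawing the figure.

Mitochondrial calls from bulk tumor genomes can carry an excess of T>G when the cutoff is as low as 1%, and the excess survives every safeguard she uses. If those calls are technical, which is plausible but unproven, her averages are overcounts and the ranking may be affected.

The main revision is to recount with tumor heteroplasmy above 5%, keeping her other filters. That should leave the familiar pattern of C>T on the heavy strand and T>C on the light strand, with the opposite bias in the control region.

If she wants the 1–5% calls back, she should set their strand-specific spectrum beside that of the higher calls, giving the control region its own panel. A match allows a lower cutoff, with key calls confirmed in an independent library. A rise in T>G, a loss of strand bias or an inability to make the comparison leaves it at 5%.

She should draw the ranking from the recount and say in the legend that it covers only mutations above 5%.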